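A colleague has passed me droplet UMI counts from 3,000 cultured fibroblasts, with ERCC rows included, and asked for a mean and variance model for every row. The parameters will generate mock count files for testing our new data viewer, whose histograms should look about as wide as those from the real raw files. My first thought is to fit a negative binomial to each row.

Would fitting overstate anything? It would if I wanted a technical floor for detecting variable genes. Then I'd omit the potentially noisier spike-ins and calculate a depth-adjusted Poisson baseline, checking it against uniform RNA because labs report mixed results.

But these files should reproduce the whole spread, including depth, biology and spike-in scatter. Fitting is appropriate. For each row with nonzero mean μ, I'll set φ = max(0, (variance − μ)/μ²) and draw negative binomial counts, using Poisson when φ is zero. Then I'll compare mock and real histograms.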